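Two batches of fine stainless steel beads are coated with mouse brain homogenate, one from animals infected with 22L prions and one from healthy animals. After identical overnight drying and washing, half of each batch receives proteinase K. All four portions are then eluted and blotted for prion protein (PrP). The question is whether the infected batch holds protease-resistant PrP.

A band's intensity reflects how much PrP survives, whereas its position reflects trimming. In suspension, resistant PrP both survives and loses 6–8 kDa. On steel it can survive without visible trimming, possibly because cleavage sites are shielded. Survival must therefore be the test. If digestion erases a strong signal from the healthy batch, steel alone does not protect normal PrP. It follows that bands persisting in the infected batch are resistant, even when weaker and unshifted. Support across strains is lacking, so compare the two infected lanes to learn your pattern.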